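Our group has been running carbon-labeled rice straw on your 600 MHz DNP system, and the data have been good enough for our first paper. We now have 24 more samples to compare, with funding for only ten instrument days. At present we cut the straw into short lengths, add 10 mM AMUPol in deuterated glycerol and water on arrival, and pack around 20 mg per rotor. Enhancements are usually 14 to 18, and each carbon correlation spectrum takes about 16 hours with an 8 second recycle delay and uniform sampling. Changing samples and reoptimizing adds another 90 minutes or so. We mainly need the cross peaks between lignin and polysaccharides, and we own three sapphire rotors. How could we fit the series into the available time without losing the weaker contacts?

Aim for about seven hours of acquisition per sample, mainly by shortening the recycle delay and improving enhancement. With your present changeovers, that totals 204 of your 240 hours, assuming round-the-clock access.

Measure the proton buildup for lignin and polysaccharides, and set the delay to 1.3 times the slower time constant. If that gives 3 to 4 seconds, the same scans take six to eight hours, although each yields less signal.

To recover that sensitivity, cut spare straw finer, grind it gently with the radical solution for 10 to 15 minutes, remove excess liquid and pack more tightly. Raising enhancement from 16 to 23, or packing 40% more straw, halves the time needed.

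Next, trim indirect evolution to about 4 to 5 ms if it is longer. Keep 50% nonuniform sampling in reserve, because reconstruction can distort weak peaks beside strong diagonals.

Spend the first day validating this on straw from your paper, checking the weakest contacts, then fix the preparation and mixing time. Cycle the rotors so one is running, one is packed and one is being cleaned, and limit reoptimization to tuning and a quick 1D check.

If weak contacts disappear, run all 24 for four hours each and give four representative samples the full 16 hours. Absences in the short spectra should then be treated as inconclusive.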